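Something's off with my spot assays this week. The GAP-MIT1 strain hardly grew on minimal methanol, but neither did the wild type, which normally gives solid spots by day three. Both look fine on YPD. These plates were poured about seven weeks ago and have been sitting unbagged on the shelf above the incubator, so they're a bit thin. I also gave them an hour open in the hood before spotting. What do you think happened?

Most likely the plates have lost their methanol. Seven warm, unbagged weeks would drive off much of it, and the dried agar won't help. With wild type failing too, this says nothing about GAP-MIT1 yet.

Pour fresh plates, adding methanol to 0.5% once the agar cools to about 55 °C. Use fresh biotin, store them bagged at 4 °C for up to two weeks, and dry them for only 10 to 15 minutes. Incubate inverted, adding 100 µL methanol to each lid daily.

To confirm, spot an old plate alongside and feed its lid too. Recovery points to methanol loss. Include minimal glucose as well: if wild type fails there, check the YNB, biotin and any required supplements. If only methanol plates still fail, replace the methanol stock.

If wild type recovers but GAP-MIT1 lags, check its copy number. Without the native gene, one GAP-driven copy can supply too little Mit1 on methanol, so you may need two.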